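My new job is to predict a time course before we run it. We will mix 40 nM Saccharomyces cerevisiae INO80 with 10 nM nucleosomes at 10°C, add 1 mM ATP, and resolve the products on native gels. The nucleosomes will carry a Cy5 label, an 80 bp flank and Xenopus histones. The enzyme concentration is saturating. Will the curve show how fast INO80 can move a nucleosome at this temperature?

Weak binding would be the usual excuse for a slow curve, but saturation takes care of that.

I notice, however, that we are asking one organism's machine to handle another organism's parts. Being fully bound doesn't ensure being fully active. An ill-matched partner can slow the steps after binding, probably by tipping the enzyme towards its resting form.

Our machine is from yeast and our parts are from frog. I predict a tidy exponential with a rate constant roughly 45 times below the one on yeast nucleosomes, and nothing on the gel to warn me. Even shortening the flank to 40 bp would reassure me falsely, because that slows sliding about 100-fold on either substrate.

The histone source sets this rate, so I'll propose rebuilding the nucleosomes with yeast H2A, H2B and H3. The H2A–H2B pair and H3 each account for about sevenfold, which rules out changing just one. Xenopus H4 can stay, as it matters by no more than twofold. I'll run both substrates on identical DNA at 10°C, sample early enough to catch the faster rise, and report the yeast-histone constant as our answer.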